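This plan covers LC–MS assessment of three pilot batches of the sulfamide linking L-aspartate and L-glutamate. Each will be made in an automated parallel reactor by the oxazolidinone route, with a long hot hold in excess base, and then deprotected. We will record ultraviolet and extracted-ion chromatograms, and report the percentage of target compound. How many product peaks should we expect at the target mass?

Two peaks at one mass can arise because this route can produce the sulfamide as a mixture of diastereomers. We therefore expect either one or two. Mass cannot distinguish them, and a lone peak could conceal both.

Before analysing the batches, we will prepare a reference from D-aspartate and L-glutamate esters, spike it into the product, and adjust the separation until the diastereomers resolve. No additional peak will be classed as an unrelated impurity without this comparison. For crude and purified material, we will report the epimer fraction as epimer area divided by the sum of both diastereomer areas.

We will also verify the enantiopurity of the starting esters and sample early in the hold, late in the hold and after deprotection. Hot base is one possible cause. An increase will implicate the step concerned, while a constant fraction will direct us upstream.

A single diastereomer will justify retaining the route. A mixture from enantiopure esters will trigger a trial of the complete sulfamoyl chloride route, with base-free activation, brief mild coupling and room-temperature hydrolysis, followed by the same measurement.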